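How do you know that a coating is still where you put it? Filtration membranes layered with molybdenum disulfide are often kept wet to protect their pores. Yet the fresh coating can peel away in water, probably because it never made close contact with its support. A leak that looks like chemical decay may simply be a bare patch.

Biologists who print gene-delivery vectors in tiny islands face something similar. Rinsing around the time that cells are added can increase contamination between islands, possibly by washing vector or barely attached cells onto their neighbours. In both settings, a layer that seemed secure moves, and later measurements describe a surface that nobody intended to make.

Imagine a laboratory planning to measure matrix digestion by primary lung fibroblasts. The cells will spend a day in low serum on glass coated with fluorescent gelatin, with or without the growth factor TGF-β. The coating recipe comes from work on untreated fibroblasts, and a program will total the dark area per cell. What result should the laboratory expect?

Here too a thin deposit will face a force that it wasn't chosen to withstand. The gelatin is the coating, and the cells take the place of the water, since TGF-β tends to make fibroblasts more contractile. If they haul gelatin aside, the program will overstate digestion in the treated group.

For these fibroblasts that is only a suspicion. However, depleting the signalling enzyme Pyk2 can make primary glioblastoma cells rip gelatin that controls leave attached, probably through increased tension, potentially masking or reversing a drop in digestion. The laboratory should therefore examine raw images of both groups, blind, for sharp gaps beside bright, rumpled film. Doubtful gaps can be tested with the metalloprotease inhibitor GM6001, which should suppress digestion and leave tearing. Any tears and folds must be outlined, reported separately and excluded before background correction and thresholding.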